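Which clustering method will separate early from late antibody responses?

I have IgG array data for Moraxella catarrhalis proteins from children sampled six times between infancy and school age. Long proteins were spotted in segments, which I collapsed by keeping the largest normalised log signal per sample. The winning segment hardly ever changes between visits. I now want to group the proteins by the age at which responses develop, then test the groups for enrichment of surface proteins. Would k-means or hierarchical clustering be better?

Either could work, but the curves you feed it matter more. A segment that plateaus or saturates in infancy keeps winning, however much its neighbours rise underneath. Its protein lands in your "early" cluster even when most regions are recognised late, and the enrichment test inherits that label. An unchanging winner gives no protection.

Before clustering, compute Pearson correlations over the six visits for each pair of segments, within each child and protein. Average over pairs and children. Look hardest at bright proteins that do no better than those near background, plotting their segments by age and checking for clipped raw intensities.

If you find flat dominant segments above moving ones, rebuild your matrix: sum each protein's log signals and divide by its number of segments. Keep the dominant segment in, and use the same set at all visits. Unsplit proteins keep their values.

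Then cluster both matrices and inspect the proteins that change groups. Describe regions separately where even the mean hides a late rise. The problem has only narrow support so far, and if your segments run in parallel, rescoring will matter little.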